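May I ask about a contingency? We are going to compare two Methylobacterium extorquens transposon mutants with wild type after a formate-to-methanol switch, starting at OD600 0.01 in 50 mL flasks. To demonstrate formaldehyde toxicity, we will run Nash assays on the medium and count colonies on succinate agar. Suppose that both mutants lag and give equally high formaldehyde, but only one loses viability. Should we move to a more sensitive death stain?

Your expectation of equal killing assumes that equal concentrations around two strains mean equal concentrations in them. But a cell with a swollen pool and a cell that lets an ordinary pool drain away can leave identical traces in the medium.

The surviving mutant's counts could therefore be entirely correct, with Nash overstating its internal burden. Hunting for hidden death would obscure the possibility that your mutants lag for different reasons. This organism can lag and export several times the wild-type amount of formaldehyde without either accumulating it or dying.

Keep the colony counts, and measure the internal pool next. Raise the starting OD600 to about 0.2, and scale up to allow over 5 mL every two to three hours. Pellet promptly, remove all the medium, and bead-beat in a small, recorded volume. Incubate 50 µL of cleared lysate with 50 µL of 34 mM Purpald for 20 minutes, add periodate, and read at 550 nm against fresh standards. Correct for cell volume. If the explanation holds, only the dying mutant should rise above your wild type.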